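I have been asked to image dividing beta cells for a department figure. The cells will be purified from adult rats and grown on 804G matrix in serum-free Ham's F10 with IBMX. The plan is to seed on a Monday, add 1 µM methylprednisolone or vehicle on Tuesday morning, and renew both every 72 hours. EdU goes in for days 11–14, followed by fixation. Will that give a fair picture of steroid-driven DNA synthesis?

Day 14 makes me pause, because these cells stop responding to methylprednisolone if they first meet it on day 6, even though they are still alive. But that concerns the age of the culture at the first dose. Mine get the steroid on Tuesday, after one night of attachment, and they remain responsive through day 3. With continuous treatment, DNA synthesis stays elevated through day 15, which covers my labeling period. I'll keep the schedule as written and compare the EdU-positive fractions in steroid and vehicle wells on day 14.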